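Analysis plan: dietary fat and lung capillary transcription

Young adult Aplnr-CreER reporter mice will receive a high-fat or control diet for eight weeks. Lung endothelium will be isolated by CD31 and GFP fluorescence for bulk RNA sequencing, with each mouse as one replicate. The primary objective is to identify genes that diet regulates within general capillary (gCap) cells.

CD31⁺ GFP⁺ samples will be designated gCap-enriched. Approximately 4% of labeled cells in tissue occupy arteries and veins, large vessels among them, and labeled venules share Gpihbp1. This estimate may omit the smallest vessels, and sort purity is undetermined.

Because unequal carryover could imitate a dietary effect, candidate CD157⁻ Kit-high gates will be piloted under both diets. Adoption will require depletion of Slc6a2, Amigo2 and Gja5 against the parent population, with Aplnr retained. Otherwise, findings will be attributed to Aplnr-lineage endothelium without claiming gCap specificity.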